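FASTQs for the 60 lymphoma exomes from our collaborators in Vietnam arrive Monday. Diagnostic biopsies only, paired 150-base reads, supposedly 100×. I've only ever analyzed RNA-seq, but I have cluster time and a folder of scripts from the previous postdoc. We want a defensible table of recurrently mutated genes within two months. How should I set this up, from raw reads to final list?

Use nf-core/sarek in tumor-only mode on GRCh38, with a pinned release. Keep the inherited scripts for reference only, since old builds and databases can fail silently. Before Monday, run the test profile and request the capture BED, subtypes, fixation details and any normal exomes from the same platform.

Spend two weeks on fastp, BWA-MEM, duplicate marking, recalibration and quality control, piloting three samples first. Flag coverage below 50×, contamination and duplicate patients. Call with Mutect2 using gnomAD, the public panel of normals and orientation bias filtering, then normalize and annotate with VEP. Make sure the annotation includes gnomAD v4 exomes and genomes. Mutect2's standard resource comes from an older release, and those can lack even very common coding alleles, so a blank frequency does not mean rare.

Give weeks three to five to filtering, because gnomAD represents Vietnamese variation poorly and inherited variants will mimic recurrent mutations. Keep PASS calls with 20× depth, five supporting reads and a 5% allele fraction. Remove variants above 0.1% in any major gnomAD population in either dataset, and screen against 1000 Genomes KHV and any Vietnamese data your collaborators can obtain. Rescue known hotspots such as MYD88 L265P, distrust other identical calls near 50%, and review clustered-event rejections, which can hide real somatic hypermutation.

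Finally, run dNdScv, summarize with maftools and inspect the top genes in IGV. Report patient counts, q values and published frequencies by subtype, flagging hypermutation targets. Label novel genes as candidates until their variants are checked in normal DNA.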